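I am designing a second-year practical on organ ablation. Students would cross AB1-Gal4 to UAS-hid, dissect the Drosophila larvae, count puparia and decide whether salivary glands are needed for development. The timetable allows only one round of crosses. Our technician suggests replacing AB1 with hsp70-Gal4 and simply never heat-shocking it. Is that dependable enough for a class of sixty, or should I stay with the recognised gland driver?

A puparium count reflects the effect of hid in every tissue where Gal4 is active. With AB1-Gal4, your students would get no surviving ablated larvae and could wrongly decide that the glands are indispensable. The likeliest culprit is expression in other essential organs. C147-, T155- and 34B-Gal4 are lethal too.

Your technician's suggestion works with the third-chromosome, GawB-derived hsp70-Gal4. Unheated, it gives larvae with no detectable glands that can pupariate. Finish the exercise there, as adults are more than I could promise, and rehearse with your own stocks before term.

Cross each driver to UAS-hid plus UAS-GFP.nls, and to the reporter alone. Put about 50 hatchlings per cross on fresh, moist yeast paste at 25°C. Keeping below 30°C is a sensible margin against general induction. Examine a few siblings each instar for gland loss, and count puparia. Judge specificity without hid, which can kill the cells you are looking for.

If the rehearsal shows gland-only fluorescence and enough glandless survivors, give the class hsp70-Gal4 and keep AB1 as a contrasting cross.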